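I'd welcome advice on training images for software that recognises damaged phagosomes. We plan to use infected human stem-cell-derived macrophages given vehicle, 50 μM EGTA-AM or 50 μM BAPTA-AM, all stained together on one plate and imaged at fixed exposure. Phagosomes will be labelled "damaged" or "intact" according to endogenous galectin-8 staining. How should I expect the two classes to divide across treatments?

Batch variation is the familiar hazard with training images, but one plate and one staining run should deal with it. Your labels, though, depend on something the treated cells must do. Disable the process that announces an event, and the record goes quiet whether or not the event continues. Bacterial gene induction can read low under oxidants, for instance, probably because they harm the reporter enzyme or its production.

For you, the announcement is galectin-8 recruitment. Expect both classes with vehicle and EGTA-AM, but almost exclusively "intact" with BAPTA-AM. Your software would learn that some ruptured phagosomes are healthy.

BAPTA-AM prevents galectin-8 recruitment, which appears to require rapid calcium signals near the leak, although damage remains and may increase. Add galectin-3, which still labels under chelation, and base your damage class on it in all three arms. Segment it independently, never within galectin-8 masks, and keep galectin-8 as a separate response label. Name the class "extensively damaged", and don't call the remainder intact, since galectin-3 can miss small lesions.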